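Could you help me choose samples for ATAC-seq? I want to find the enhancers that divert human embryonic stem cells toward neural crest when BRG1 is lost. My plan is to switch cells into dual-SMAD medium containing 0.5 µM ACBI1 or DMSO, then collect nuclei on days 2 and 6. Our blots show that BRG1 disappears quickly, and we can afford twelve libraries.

Start ACBI1 24 hours before the medium switch, and confirm BRG1 loss with OCT4 and NANOG retained at induction. Dosing from day 0 can remove BRG1 without producing crest, leaving you sequencing cultures that never changed course.

Before making libraries, run a flow pilot against continuous pretreated cultures and DMSO. Delay the start to days 0, 1, 2 or 3, dosing to the end. Separately, start on day −1 and wash out on those days. Score NGFR-positive cells lacking SOX2 and PAX6 on day 6, then place your early collection inside the sensitive window, which may differ between lines.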